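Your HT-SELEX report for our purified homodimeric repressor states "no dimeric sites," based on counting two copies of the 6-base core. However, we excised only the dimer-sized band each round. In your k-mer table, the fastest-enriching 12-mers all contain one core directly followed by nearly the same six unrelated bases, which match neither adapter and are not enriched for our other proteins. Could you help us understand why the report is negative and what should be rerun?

The report is most likely negative because the search assumed that both subunits read the same sequence. Your data point to an asymmetric dimer site, with one subunit on the core and the other on a different six bases. Counting two cores would miss that entirely, even allowing a mismatch, so the conclusion should have read "no sites with two copies of the core."

Homodimers can bind this way when tightly spaced subunits adopt different conformations or make different DNA contacts. The dimer-band selection supports that reading, and your adapter and other-protein comparisons argue against a shared artifact. The main alternative is that one subunit reads an extended site while its partner contributes little.

Rerun the analysis on the existing reads, as no new selection is needed yet:

- Seed motifs from the fastest-enriching 12-mers, allowing widths of about 12 to 20 bases, with no symmetry imposed. Build each matrix from a seed and its single-mismatch neighbors, so that distinct variants stay separate.
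- Align single-core reads in the core's orientation and model each flank separately, since mixing orientations blurs the second half.
- Count the core and second hexamer in every orientation at gaps of 0 to 10 bases. A sharp preference for one arrangement supports a single composite site.
- Compare enrichment across rounds for the composite, each half alone and two-core arrangements, using the input library as background.

Then confirm by EMSA, titrating protein against equal-length probes carrying the composite, each half scrambled in turn, a two-core palindrome, and the halves separated by two and five extra bases. An asymmetric dimer should prefer the composite and lose affinity when either half or the spacing changes.

An extended single-subunit site could behave similarly, so check stoichiometry by mixing two differently sized versions of the protein and looking for an intermediate band. Coexpress them if subunits exchange slowly. To establish that both subunits contact DNA, test a dimer with one DNA-binding domain inactivated.

Repeat any genomic scans with the composite motif too, because a two-core search may have missed the real operators. If you have binding peaks, change the informative bases in the matrix's second half and rescan them. Matches should fall sharply; otherwise the core alone may explain the enrichment.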